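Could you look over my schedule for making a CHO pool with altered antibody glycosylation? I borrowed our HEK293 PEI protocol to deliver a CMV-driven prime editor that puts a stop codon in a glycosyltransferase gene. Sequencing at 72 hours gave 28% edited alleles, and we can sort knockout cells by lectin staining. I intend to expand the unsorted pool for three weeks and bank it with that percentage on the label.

Label the bank with a measurement taken at freezing. In HEK293, PEI delivery can leave even a permanent, growth-neutral edit declining after 72 hours, probably because heavily transfected cells are injured. The evidence is slim and may not extend to CHO, so I would proceed as follows.

1. Sequence every third day until the percentage stops moving, and record the late-to-early ratio.

2. Sort knockout and lectin-normal cells, then rest them until they grow normally. Set up equal mixtures of knockouts with each of two partners, the sorted normal cells and the parental line. Sample at three-day intervals for twelve days. Steady mixtures and a shrinking edited share in the pool would implicate transfection. Falling mixtures would suggest a cost of the knockout.

3. Try a gentler reagent and compare yields at banking age.

4. If necessary, move editor and guide into piggyBac and keep selecting for editor-linked puromycin resistance. Swap your CMV promoter for CAG, as CMV can disappoint after integration. If a week of selection brings little editing, confirm editor expression before replacing the guide.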